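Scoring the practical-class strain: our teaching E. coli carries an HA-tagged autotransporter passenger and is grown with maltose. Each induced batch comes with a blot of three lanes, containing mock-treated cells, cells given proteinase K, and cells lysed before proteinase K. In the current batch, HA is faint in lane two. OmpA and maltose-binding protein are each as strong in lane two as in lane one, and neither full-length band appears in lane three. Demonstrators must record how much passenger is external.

1. Read the maltose-binding protein bands first. Digestion exaggerates display when an expressed fusion lets protease through the outer membrane, and OmpA alone can conceal that. In this batch, a soluble periplasmic protein is wholly preserved in the same cells, and lane three shows that it would have been cut if reached. Leakage is therefore not a concern, and ordinary scoring is appropriate.
2. Measure HA in the first two lanes on an unsaturated exposure and subtract the background, because saturation and background both distort ratios.
3. Calculate the exposed share as 1 − (lane two/lane one). With the periplasm protected, the missing signal can be assigned to passenger on the outside. Dividing by the marker's retention would only mean dividing by one.
4. Round the answer generously, since blot densitometry is only semi-quantitative. Label it as applying to cell-associated passenger, because anything shed into the medium was not measured.
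5. File the value with the routine surface stain of unpermeabilized cells, which gives independent evidence of location. Keep the present induction and digestion conditions, as nothing here calls for changing them.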